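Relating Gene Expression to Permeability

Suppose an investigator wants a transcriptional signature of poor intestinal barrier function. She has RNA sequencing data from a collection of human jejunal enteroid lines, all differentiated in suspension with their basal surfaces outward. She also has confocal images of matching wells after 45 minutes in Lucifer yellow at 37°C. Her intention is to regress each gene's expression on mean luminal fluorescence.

The regression is only as meaningful as its permeability score. In such cultures, apical efflux, probably by BCRP, can concentrate the dye inside a sealed lumen. Brightness then reflects pumping and tight junctions together, and the supposed leakage signature could describe healthy, mature epithelium.

A better variable is how well each line keeps dye it has already taken up. Preload fresh wells with 100 µM Lucifer yellow at 37°C until the signal levels off, usually around half an hour. Track about 40 enteroids per line for 90 minutes with calcium present. Compute the lumen-to-bath ratio R and divide it by its value at the end of loading. Finally, confirm that the signal drops after 30 minutes with EDTA in excess of divalent cations. Report non-loading enteroids separately, since either leakage or weak transport could explain them.

Strong pumping can conceal a modest leak, so also remove the bath dye in parallel wells and measure the fraction of background-subtracted signal remaining. Regress expression on retention once these checks agree. Accumulation is thinly documented and varies between laboratories, so verify it in every line.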